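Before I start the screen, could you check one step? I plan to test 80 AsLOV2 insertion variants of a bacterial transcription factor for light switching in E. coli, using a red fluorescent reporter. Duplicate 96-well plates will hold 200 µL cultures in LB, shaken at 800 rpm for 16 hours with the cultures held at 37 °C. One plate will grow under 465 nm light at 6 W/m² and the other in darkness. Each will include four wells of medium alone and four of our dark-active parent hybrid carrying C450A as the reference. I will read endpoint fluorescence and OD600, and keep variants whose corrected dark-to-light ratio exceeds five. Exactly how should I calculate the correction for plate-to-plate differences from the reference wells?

The correction is valid only if the reference responds to plate differences without itself switching in light.

Medium background is handled by the blanks, and differences in cell density largely by dividing by OD600. Heating is an unlikely explanation for switching because the cultures are held at 37 °C. Reporter bleaching and photochemistry in LB should affect reference and variants similarly, so these are effects the correction ought to remove.

The less secure assumption is that C450A is blind to light. The mutation prevents the cysteine adduct but retains the flavin. Blue light can reduce that flavin to the neutral semiquinone, protonating N5 much as adduct formation does, and this can trigger LOV signaling. Sixteen hours of illumination inside reducing cells could therefore partly switch the reference. Whether this hybrid does so at 6 W/m² is unknown, and its own wells cannot distinguish switching from a plate effect. If it switched twofold, a true eightfold variant would score 8/2 = 4 and be discarded.

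Add four wells per plate of the transcription factor without any LOV domain, using the same vector and reporter, and base the correction on those. For every well, calculate S = (fluorescence − mean blank fluorescence)/(OD600 − mean blank OD600), using that plate's blanks. Then calculate K = mean dark S/mean light S for the LOV-free reference. Each variant's corrected ratio is (dark S/light S)/K, and values above five pass.

Score C450A in the same way as a variant. A corrected ratio near one would show that it was an adequate reference after all. The LOV-free correction is very likely to be sound, whereas a light response from C450A remains a plausible risk of uncertain size.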